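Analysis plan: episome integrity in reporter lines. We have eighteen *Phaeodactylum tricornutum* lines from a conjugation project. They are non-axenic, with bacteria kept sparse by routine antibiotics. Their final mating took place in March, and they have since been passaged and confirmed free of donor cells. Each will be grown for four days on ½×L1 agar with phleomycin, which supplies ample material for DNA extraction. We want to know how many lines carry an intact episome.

The growth medium needs reconsidering when diatoms are about to serve as conjugation recipients. In that case, four days on ½×L1 agar with 5% LB roughly doubles both the harvest and the exconjugants from a given number of cells, even with a few resident bacteria. These lines have already had their final mating, and the harvest is sufficient. There is no transfer left to improve, so we will use the usual selective agar.

We will extract DNA from each line, transform it into *E. coli*, and select for the episome's bacterial marker. The original plasmid will be the positive control, and DNA from untransformed diatoms will be the negative control. Plasmids from three bacterial colonies per line will be digested alongside the original construct.

A line will be scored as intact if all three patterns match, altered or mixed if any differs, and unresolved if too few colonies are recovered. We will report the count in each category, noting that digests can miss small changes.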